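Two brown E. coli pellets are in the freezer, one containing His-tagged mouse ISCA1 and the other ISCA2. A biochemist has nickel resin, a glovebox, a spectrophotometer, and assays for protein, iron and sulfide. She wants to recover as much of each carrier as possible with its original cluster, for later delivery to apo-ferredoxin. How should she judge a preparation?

Recovered cluster requires both solubility and loading. With one [2Fe–2S] per dimer, yield equals moles of soluble monomer × occupancy / 2, where occupancy is the lesser of iron and sulfide per monomer.

Anaerobic handling suits ISCA2 but can precipitate ISCA1, shrinking the first factor, while air can preserve both factors. Reports conflict, so test each pellet in both atmospheres, although delivery must be anaerobic.

The formula cannot detect altered cluster type or ligation, so spectra take precedence. When they agree, maximize yield. When they disagree, prefer anaerobic material. When only aerobic material survives, identify the cellular cluster independently.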